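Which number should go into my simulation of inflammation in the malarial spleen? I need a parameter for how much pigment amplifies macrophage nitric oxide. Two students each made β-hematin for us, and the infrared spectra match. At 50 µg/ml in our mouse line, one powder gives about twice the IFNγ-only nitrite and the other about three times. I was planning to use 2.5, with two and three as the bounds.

Those values may not bracket natural pigment at all. Your gap could reflect crystal size, which infrared misses: clumped nanocrystals from loosely controlled synthesis give around threefold, and parasite-sized synthetic crystals around twofold. Examine both powders by scanning electron microscopy and powder diffraction, keeping only material with uniform 0.8–1.0 µm crystals and narrow peaks.

Don't automatically adopt the lower value, though. Lipid-bearing natural pigment can exceed acid-precipitated material, although that evidence is thin and lacks size measurements. Assay natural pigment alongside your verified powder at matched heme doses, and take your parameter from the natural pigment.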